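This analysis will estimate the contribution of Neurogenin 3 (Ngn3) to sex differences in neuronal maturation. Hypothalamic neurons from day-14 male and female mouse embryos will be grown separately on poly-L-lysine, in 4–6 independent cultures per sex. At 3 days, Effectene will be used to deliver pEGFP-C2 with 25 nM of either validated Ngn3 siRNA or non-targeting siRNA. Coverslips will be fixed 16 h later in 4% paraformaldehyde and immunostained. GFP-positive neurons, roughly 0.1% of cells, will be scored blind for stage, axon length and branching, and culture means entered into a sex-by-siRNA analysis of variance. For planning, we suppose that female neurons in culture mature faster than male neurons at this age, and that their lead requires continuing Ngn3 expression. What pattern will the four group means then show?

Female neurons given non-targeting siRNA should have the highest means, with more advanced stages, longer axons and more branching than male controls. Ngn3 siRNA should bring the female means toward the male values, while males change less, leaving the two knockdown groups close together.

The 0.1% transfection rate would conceal knockdown in a whole-culture measurement, but here only GFP-positive neurons are scored. Cells that take up the plasmid are very likely to receive the co-delivered siRNA, so untransfected neighbors do not dilute the comparison. All four groups undergo the same selection, and 100,000 plated cells would supply roughly 100 labeled neurons. Ngn3 is a short-lived protein, and neurites remodel over hours, so 16 h allows a response, although some of the earlier female lead may remain.

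The deciding result will be the sex-by-siRNA interaction, with cultures as replicates. A larger reduction in females than in males will indicate that Ngn3 sustains their lead, and the fraction of the control gap lost will estimate its contribution over this interval.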